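A microbiologist tracing Listeria through a factory naturally assumes that close relatives of her reference strain will carry its PCR marker. Yet nearly identical isolates can lack that gene, probably because mobile DNA has cut it out. If she discards the negatives, she discards true matches.

A groundwater ecologist likewise trusts published contaminant lists to clean up his DNA survey. But those lists come mostly from work on bacteria, so contaminating archaea slip through and look like residents. Both people have taken a test established on one version of something and believed its silence about another.

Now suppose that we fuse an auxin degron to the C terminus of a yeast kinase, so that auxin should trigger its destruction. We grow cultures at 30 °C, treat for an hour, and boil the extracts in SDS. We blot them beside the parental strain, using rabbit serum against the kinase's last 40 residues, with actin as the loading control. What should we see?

Our detector was also made for one version and is being asked about another, which may lack whatever it recognises. The native kinase is our reference strain, and the fusion is the relative that could test negative. So we may see an empty lane whether or not auxin works.

Unlike the Listeria, our fusion has lost no sequence, so sequencing won't warn us. Serum against a whole short tail can lose all binding once a tag is attached, even after denaturation, probably because it needs the free carboxyl end. We don't know how often this happens, so check. Add tagged cells without auxin, and probe a replicate blot with an antibody against a distant region. Require a band at the kinase's mass plus the tag's, and measure depletion only with an antibody that shows it.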